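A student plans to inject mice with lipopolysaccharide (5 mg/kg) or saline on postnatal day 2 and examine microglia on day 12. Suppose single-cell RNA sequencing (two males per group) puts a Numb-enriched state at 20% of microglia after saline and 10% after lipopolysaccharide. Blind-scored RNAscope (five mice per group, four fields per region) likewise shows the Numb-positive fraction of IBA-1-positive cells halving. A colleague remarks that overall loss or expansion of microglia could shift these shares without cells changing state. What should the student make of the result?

I'll start with 100 microglia, 20 of them Numb-enriched. If lipopolysaccharide removes or expands all kinds equally, the share stays at 20%, so a change in overall number cannot by itself explain the result. To reach 10% by dilution, I need 100 extra cells, all Numb-negative, which doubles the population relative to saline. To reach it by death, I need to remove about 11 of the 20 while sparing everything else.

How plausible are those? Microglia multiply substantially during these ten days, and inflammation can alter that growth, but a lasting, wholly Numb-negative doubling is a lot to ask and would be obvious in the IBA-1 images. Selective loss or slower production of Numb-enriched cells is more feasible, but either would still be a real depletion of that state.

I also wonder whether dissociation could lose these cells preferentially, especially with only two animals per group sequenced. That would not reproduce the same halving in intact sections from five mice per group, so I find it an unlikely explanation.

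The student should conclude that neonatal lipopolysaccharide roughly halves the proportion of microglia in the Numb-enriched state at day 12. Counting total and Numb-positive IBA-1 cells per unit area in the existing images will show whether their density falls too, as I would expect. The colleague is right only in the narrower sense that proportions cannot show individual cells switching state, a claim that would need fate tracing.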